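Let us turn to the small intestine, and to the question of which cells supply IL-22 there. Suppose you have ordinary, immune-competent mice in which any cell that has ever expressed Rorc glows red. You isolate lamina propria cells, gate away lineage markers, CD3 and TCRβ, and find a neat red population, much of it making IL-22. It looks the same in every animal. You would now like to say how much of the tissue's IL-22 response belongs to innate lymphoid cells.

First ask who else is red. The αβ T cells are, and some have pulled CD3 and their receptor off the surface together. Let a small share of that large population through, and it can swamp the ILCs in every animal alike. In other organs, expect roughly 40–80% of such a gate to be apparent T cells. You could be crediting their cytokine to ILCs.

What those T cells keep is CD5. So stain it, preferably in a colour of its own, and look at it inside your red gate. Let a fluorescence-minus-one control and the sample's T cells define negative and positive. Count IL-22 producers as ILCs only on the negative side, and show that plot. If a fraction f is CD5-positive in a given mouse, its corrected ILC frequency is the apparent frequency times (1 − f).

The evidence is slim and does not cover small intestine, so check it there. Your retained cells should resemble ILCs from RAG-deficient reporter mice, whose gate should contain no CD5-positive population.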